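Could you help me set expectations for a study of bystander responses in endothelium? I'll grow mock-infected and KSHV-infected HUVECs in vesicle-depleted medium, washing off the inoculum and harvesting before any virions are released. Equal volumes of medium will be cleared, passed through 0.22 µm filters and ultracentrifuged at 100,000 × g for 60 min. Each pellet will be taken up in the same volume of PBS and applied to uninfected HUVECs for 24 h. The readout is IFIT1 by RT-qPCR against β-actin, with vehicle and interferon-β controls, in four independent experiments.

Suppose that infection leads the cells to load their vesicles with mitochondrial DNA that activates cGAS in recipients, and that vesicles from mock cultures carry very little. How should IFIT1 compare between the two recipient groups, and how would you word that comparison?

I start with the pathway: mitochondrial DNA reaching cGAS activates STING and IRF3, which induces IFIT1 both directly and through interferon-β. HUVECs have this machinery, and 24 h is a reasonable time to look.

My main question is whether infected cultures simply release more vesicles, since dosing by medium volume leaves particle number free to vary. They might, perhaps by a few-fold as a rough guess. But mock vesicles carry very little of the active DNA here, so a few times more of them would still do little. To reverse the prediction, infected cultures would have to yield drastically fewer vesicles, which seems unlikely this early. Particle number therefore affects the size of the difference and what I can claim, while leaving its direction intact.

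I also wonder about soluble interferon, but it doesn't pellet, and the residual liquid in a well-drained tube is heavily diluted.

I expect IFIT1 to be higher with infected-culture vesicles, with the mock group near vehicle. I'd write: "Vesicle preparations from KSHV-infected HUVECs induced X-fold more IFIT1 mRNA, normalised to β-actin, than preparations from an equal volume of mock-conditioned medium." Claiming greater activity per vesicle would need particle-matched doses, and attributing it to cGAS would need a recipient knockdown.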